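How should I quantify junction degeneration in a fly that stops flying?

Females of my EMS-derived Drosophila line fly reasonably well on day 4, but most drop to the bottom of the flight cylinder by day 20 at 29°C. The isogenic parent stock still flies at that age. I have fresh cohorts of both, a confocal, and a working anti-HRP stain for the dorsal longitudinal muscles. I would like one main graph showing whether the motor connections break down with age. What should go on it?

Most people would start by tracing the HRP signal and plotting total length, expecting the old mutants to have less. That graph could easily hide your phenotype. HRP marks neuronal membrane even where synapses have come apart, and in aging flight mutants the arbor often stays level or expands during the decline. Compensatory sprouting might explain the growth, but that is untested.

Plot the percentage of boutons that retain Synapsin and dPak instead.

1. Stain both genotypes on days 4 and 20 for HRP, presynaptic Synapsin and postsynaptic dPak. Give the primaries 48 hours at 4°C.
2. Collect matching stacks, because sampling more volume yields more length. Use thirty 1 µm sections from the anterior face of fiber D, at 63× and 2.5× zoom.
3. Hide the marker channels while you trace neurites and select boutons. This is essential, because selecting by Synapsin removes the very boutons you hope to detect.
4. Set a threshold for each marker on day 4 parental flies and apply it throughout. For each animal and marker, compute 100 × positive boutons / all boutons.
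5. Compute density as 1,000 × boutons / length in µm. Show the counts as well, since a longer arbor has a lower density even with no boutons lost.
6. Test for a genotype-by-age interaction, and keep the length test two-sided. A parent stock can itself lengthen and lose density, leaving only the markers to separate it from the mutant.
7. Score flight in these cohorts at both ages.

A steeper fall in marker-positive boutons in the mutant supports a maintenance defect, however long its branches become. It does not by itself prove that the junctions have stopped working.

These expectations rest on small samples and single alleles, and some genotypes do shorten. Try a small batch first to learn the direction and size of your effect.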